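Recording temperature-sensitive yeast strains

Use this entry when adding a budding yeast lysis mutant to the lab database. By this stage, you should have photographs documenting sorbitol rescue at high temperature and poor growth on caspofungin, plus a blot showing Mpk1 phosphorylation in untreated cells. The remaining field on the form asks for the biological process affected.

These observations report wall stress, which arises both in weak walls and in fortified walls under excessive turgor.

1. Record a Zymolyase lysis time course beside wild type, because slower digestion suggests fortification and faster digestion suggests a defect.
2. Quantify intracellular glycerol in unstressed cultures, adjusting for density, because a surplus raises pressure.
3. Retest all phenotypes after deleting both GPD1 and GPD2, because relief implicates glycerol synthesis.
4. Require agreement, because remodeling can distort digestion. Enter "glycerol homeostasis" for resistant, glycerol-rich, rescued strains, and "wall biogenesis" for easily digested, unrescued strains with normal glycerol.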